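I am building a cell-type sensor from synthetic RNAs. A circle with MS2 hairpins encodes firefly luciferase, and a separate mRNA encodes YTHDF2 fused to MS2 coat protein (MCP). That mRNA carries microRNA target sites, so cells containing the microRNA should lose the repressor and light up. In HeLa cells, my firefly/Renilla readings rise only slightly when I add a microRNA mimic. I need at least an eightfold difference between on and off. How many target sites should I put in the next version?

Settle the repressor first, because it limits your range. If a fraction R of output remains in the off state, perfect relief gives at most 1/R-fold induction. Eightfold requires R of 0.125 or less. If YTHDF2 leaves around 0.6, as it can on plasmid-derived circles, no number of sites will get you even twofold.

1. Make MCP fusions of CNOT7 and DCP1A. They look unsuitable for an RNA without a tail or cap, yet either can cut its output by over 90%. Choose by measured repression. CNOT7 represses even when catalytically inactive, whereas the decapping enzyme DCP2 is no substitute for DCP1A.
2. Prepare both, along with YTHDF2 and neutral Flag-MCP, as capped, tailed mRNAs without target sites. Avoid plasmid reporters, where effects on splicing or the linear precursor can mislead you.
3. Treat your firefly circle and a hairpin-free Renilla circle with RNase R. Check purity by electrophoresis, since digestion only enriches circles.
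4. Seed 20,000 cells per well in a 96-well plate. The next day, transfect 100 ng of effector, target and reference at 6:1:1.
5. At 48 hours, calculate R by dividing firefly/Renilla with each effector by firefly/Renilla with Flag-MCP. Expect roughly 0.1 or less from the new fusions. The evidence is narrow, so confirm this with your IRES and hairpin positions.
6. Check that raw Renilla holds steady and that removing the hairpins abolishes repression. Inactive CNOT7 cannot serve as a negative control.
7. Measure onset and find the lowest dose that meets your target, because excess repressor will be harder for the microRNA to remove.
8. Now compare, say, one, two and four target sites, with mimic and control mimic. Keep the simplest design that reaches eightfold.

Allow for some residual light in the off state. If you also need the circle destroyed, test that separately by junction-spanning RT-qPCR.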